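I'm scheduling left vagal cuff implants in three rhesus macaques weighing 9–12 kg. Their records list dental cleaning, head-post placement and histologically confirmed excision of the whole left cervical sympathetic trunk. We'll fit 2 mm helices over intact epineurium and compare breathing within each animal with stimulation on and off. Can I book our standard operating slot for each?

People will ask about fit, but these weights are within the range that 2 mm helices suit.

What makes me pause is wrapping a nerve without opening its covering, since an electrode can recruit any neighbour bundled inside. In rhesus, the sympathetic trunk can lie against the vagus or merge with it, and cuffing both can speed the heart. Ordinarily I'd allow time to separate them, opening the epineurium if necessary.

But that problem requires a trunk to be there, and these animals have had theirs removed along the entire side we're implanting. There is none left to enclose, so opening the epineurium would risk fascicles for no gain.

I'll leave the covering intact and book the standard slots, provided the surgeon expects no delay from scarring after the earlier excision. Each will include our normal function test, with 30-second trains under propofol and spontaneous breathing, and I'll schedule awake checks from about two weeks afterward.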